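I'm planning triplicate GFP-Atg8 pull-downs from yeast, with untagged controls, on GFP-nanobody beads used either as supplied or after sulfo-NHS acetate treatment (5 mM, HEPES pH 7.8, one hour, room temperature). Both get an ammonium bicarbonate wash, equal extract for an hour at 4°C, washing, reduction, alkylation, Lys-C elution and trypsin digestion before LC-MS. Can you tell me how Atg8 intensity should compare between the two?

The detail that matters is that sulfo-NHS acetate caps the nanobody's free lysines. Lys-C cannot cut at acetylated lysine, so treated beads shed far fewer nanobody peptides during elution. The question is whether that modification also costs you GFP binding.

It would if a lysine were essential at the binding surface, or if losing those charges unfolded the protein. The commonly used GFP nanobody, however, is a very stable domain whose contacts rely mainly on aromatic residues, arginine and acidic residues, with its lysines largely away from the interface. An hour at pH 7.8 is mild, and with an affinity of roughly a nanomolar or better, a modest weakening would barely affect capture.

The bait itself should not be acetylated. The ammonium bicarbonate wash removes and quenches leftover reagent before the extract arrives, so GFP-Atg8 keeps its normal cleavage sites. Lys-C will release it from either kind of bead, and trypsin will then generate the same Atg8 peptides. Add the trypsin to the eluate after separating it from the beads, since it can still cut the nanobody at arginines.

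You should therefore see about the same Atg8 intensity with treated and untreated beads, within replicate variation, and both should be far above the untagged controls. The clear difference will be a much lower nanobody signal from the acetylated beads.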